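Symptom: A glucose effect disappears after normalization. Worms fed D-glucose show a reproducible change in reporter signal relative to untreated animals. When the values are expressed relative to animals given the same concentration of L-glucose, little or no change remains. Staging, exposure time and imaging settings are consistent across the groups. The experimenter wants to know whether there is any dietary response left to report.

Likely cause: Normalizing to L-glucose erases everything the two sugars have in common. That includes osmotic pressure, but also any biological action of glucose that both forms can exert. A real response may have been canceled out.

Remedy: Repeat the experiment with four parallel treatments: water, D-glucose, L-glucose and the nonreducing sugar alcohol sorbitol. Give all solutes at one molarity. Put confidence intervals on each treatment's difference from water and on each glucose's difference from sorbitol. Until then, describe the cause as undetermined.

Reading the repeat: An equal shift with every solute points to osmolarity. A shift with both glucoses, clearly separated from an unchanged sorbitol group, points to glucose acting without being metabolized. A shift with D-glucose alone suggests metabolism or stereospecific recognition.

If doubt remains: A live lawn can break down D-glucose and sorbitol, so confirm all four treatments on killed bacteria. Bring in an unrelated osmolyte if sorbitol is hard to interpret. Evidence for L-glucose activity covers few readouts, so check each one you use. None of these comparisons identifies a mechanism.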